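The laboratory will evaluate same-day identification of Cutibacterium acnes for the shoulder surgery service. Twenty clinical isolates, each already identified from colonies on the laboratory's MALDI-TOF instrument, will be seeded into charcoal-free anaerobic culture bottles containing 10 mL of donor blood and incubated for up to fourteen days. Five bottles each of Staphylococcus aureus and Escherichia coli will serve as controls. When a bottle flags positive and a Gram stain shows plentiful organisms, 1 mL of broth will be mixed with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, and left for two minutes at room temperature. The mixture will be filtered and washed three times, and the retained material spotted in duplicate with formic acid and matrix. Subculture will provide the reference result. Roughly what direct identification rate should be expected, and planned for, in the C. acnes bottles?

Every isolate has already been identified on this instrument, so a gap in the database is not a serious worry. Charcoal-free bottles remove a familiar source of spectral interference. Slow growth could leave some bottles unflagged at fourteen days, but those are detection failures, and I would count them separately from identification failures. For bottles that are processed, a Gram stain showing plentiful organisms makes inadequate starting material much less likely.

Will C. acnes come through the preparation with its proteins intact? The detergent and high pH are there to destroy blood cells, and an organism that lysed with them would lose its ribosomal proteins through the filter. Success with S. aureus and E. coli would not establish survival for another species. Neither would the colony identifications, since those cells never met the buffer. That leaves only wall structure to argue from, and it turns out to be an unreliable guide. Although I could not predict it from a Gram stain, C. acnes has been found in experiments with Brij and CAPS filtration to give no identification at times when the usual control species do well. The buffer is thought to lyse it, so that stronger extraction afterwards has nothing to work on. The evidence is thin and other laboratories have mixed results, so this is a risk to test locally.

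My planning figure would allow for a rate near zero, with anaerobic subculture of untreated broth providing the identifications. Before committing twenty bottles to a fortnight's incubation, I would expose equal portions of a blood-free C. acnes suspension to buffer or saline for two minutes, filter both, and compare retained cells and spectra. Loss confined to the buffer portion would call for different lysis chemistry, while good recovery from both would justify running the protocol. The surgeons should not be promised same-day results until seeded bottles have delivered them.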